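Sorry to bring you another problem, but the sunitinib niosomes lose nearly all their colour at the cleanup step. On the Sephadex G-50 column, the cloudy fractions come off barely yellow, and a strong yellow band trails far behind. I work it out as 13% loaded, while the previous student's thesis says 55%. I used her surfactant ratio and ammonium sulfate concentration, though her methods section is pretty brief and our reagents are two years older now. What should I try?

It's no trouble. The trailing yellow band is free sunitinib, so the column is probably doing its job and the drug is mostly failing to load. My first suspect is a weak gradient, which depends on details that brief methods often omit. I'd work through these in order:

1. Ammonium sulfate may remain outside. Exchange the vesicles on a fresh column into isotonic, ammonium-free buffer, keeping the sample below about a tenth of the bed volume, and load immediately. Check that the pH is around 7 after adding drug, since the malate salt can lower it.

2. The temperature may be wrong. The 60 °C used for liposomes can drain a niosome's gradient, and some blends load best unheated, though uptake may be slower. Compare room temperature, 37, 45 and 60 °C for 15 and 45 minutes, cooling before separation.

3. There may be too much drug for the vesicles you recover after sizing and exchange. Try a third as much, adding it slowly with mixing, because sunitinib becomes much less soluble around neutral pH.

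4. The reagents may have aged. Oxidised cholesterol or degraded surfactant can make leaky membranes, so borrow fresh stocks for a parallel batch. The ammonium sulfate should be fine.

The quickest way to narrow this down is to add about 2 µM acridine orange to diluted, drug-free vesicles before and after a mock loading. Quenching that reverses with ammonium chloride shows a gradient. None at the start points to the exchange or reagents, loss after heating points to temperature, and a surviving gradient points to drug amount, solubility or slow uptake. For slow uptake, Tris near pH 8 outside may help by leaving more drug uncharged, but first check in a vesicle-free tube that the sunitinib stays dissolved.

If all that looks fine, rerun the cloudy fraction through the column. Another yellow band means leakage during cleanup, so use a quick spin column with isotonic eluent.

Measure loading near 430 nm after dissolving the vesicles in alcohol, and keep samples under foil because sunitinib isomerises in light. Do look for her notebook, too, especially for the loading temperature and outside buffer. If she separated by centrifugation, precipitated drug could have inflated her 55%.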